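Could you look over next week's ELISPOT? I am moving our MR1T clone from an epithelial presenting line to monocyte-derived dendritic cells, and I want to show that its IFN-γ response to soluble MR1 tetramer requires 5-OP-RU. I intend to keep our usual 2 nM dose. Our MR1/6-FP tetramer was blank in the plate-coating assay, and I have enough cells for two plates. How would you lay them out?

Use the first plate to titrate both tetramers side by side on the dendritic cells, including MR1/6-FP at every dose. Your coating assay tested direct recognition only. Once dendritic cells are there to take it up, that same control can activate a clone at high concentrations. This has been seen with just one clone, so I cannot predict whether yours will respond at 2 nM.

Make tenfold dilutions from 2 nM to 0.002 pM in triplicate. Expect a half-maximal 5-OP-RU response around 1 pM or below, which puts your usual dose far into saturation. Include dendritic cells plus clone without tetramer as background, and draw the 6-FP curve separately, watching its upper end. Then pick a dose with a convincing, unsaturated agonist signal and a control still at background.

Save the second plate for investigating any upturn. Include coated reagent, wells without dendritic cells, and anti-MR1 versus isotype at several doses, since saturation can mask blocking. Report where the control starts rising, but do not conclude from that alone that 6-FP is an agonist.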